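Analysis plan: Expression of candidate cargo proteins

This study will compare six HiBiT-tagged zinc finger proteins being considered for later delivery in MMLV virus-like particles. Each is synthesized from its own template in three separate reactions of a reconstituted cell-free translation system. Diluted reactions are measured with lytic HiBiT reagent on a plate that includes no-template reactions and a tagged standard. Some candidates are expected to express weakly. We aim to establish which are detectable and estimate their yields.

The proteins are measured straight from cell-free reactions, before any particles have been made. Had the samples been MMLV/VSV-G preparations, weak readings would require matched untagged particles, since the particles themselves can contribute lytic signal that ordinary blanks miss. That source is absent from these reactions. The no-template control contains the same translation components as the samples and will therefore serve as the blank.

We will subtract the mean no-template reading at the corresponding dilution from each sample. A candidate will count as detected when its corrected signal exceeds three standard deviations of the no-template reactions. Standards will be prepared in equally diluted reaction mixture, and signals within their linear range will be converted to concentration and multiplied by the dilution factor.

For each candidate, we will report the mean yield and standard deviation across its three reactions. Detectable signals under the lowest standard will be listed as below the quantification range. No capsid normalization or particle correction will be applied to this dataset.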